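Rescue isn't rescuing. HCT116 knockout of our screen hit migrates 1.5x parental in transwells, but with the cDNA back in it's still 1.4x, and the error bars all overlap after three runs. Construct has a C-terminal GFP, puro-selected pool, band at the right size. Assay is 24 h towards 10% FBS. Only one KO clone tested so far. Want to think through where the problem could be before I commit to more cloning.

My first suspicion is that the 1.5x reflects the clone rather than the gene. HCT116 subclones can differ that much without any editing. Also, three runs with overlapping errors may not establish the phenotype, let alone exclude partial rescue, so I'd hold off on cloning.

These are the possibilities in the order I'd consider them:

- The clone is unusual. Compare fresh knockout pools from two independent guides with a non-targeting pool, confirming protein loss. Two or three more knockout clones against several control clones would also work if you have them frozen.
- The assay can't resolve the difference. Plot knockout and rescue relative to parental within each run, and analyse log counts paired by day. Count nuclei across the whole membrane, and plate the same suspensions alongside to check loading and growth, since HCT116 can double in 24 hours. Compare the rescue with puro-selected knockout cells carrying GFP alone.
- Too few cells express the right amount. A correct band can come from a minority of a puro-resistant pool. Check GFP by flow and compare with parental levels using an antibody against the protein itself. If expression is patchy or excessive, sort for near-endogenous levels.
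- The fusion doesn't function. Check its localisation and any known downstream readout. A C-terminal prenylation site, PDZ-binding motif or ER retention signal would move this to the top of my list. Confirm that the cDNA matches the isoform HCT116 expresses, too.

This week, I'd replot the existing runs, do the flow and look at GFP localisation while starting the knockout pools. The pools are the deciding experiment, although two independent siRNAs would give you a quicker first look.

If well-depleted pools migrate normally, the original clone is probably misleading you and another construct won't help. If they reproduce the increase and sorted cells still don't rescue, make an untagged version with an IRES-driven fluorescent marker. Include silent changes at the guide site if your cells still express Cas9.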